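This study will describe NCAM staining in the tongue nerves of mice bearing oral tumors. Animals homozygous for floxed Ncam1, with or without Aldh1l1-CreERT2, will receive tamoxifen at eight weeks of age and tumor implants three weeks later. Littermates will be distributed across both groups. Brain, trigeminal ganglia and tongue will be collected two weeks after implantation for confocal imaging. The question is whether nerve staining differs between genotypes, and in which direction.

We predict lower glial NCAM in the tongue nerves of Cre-positive mice. Predicting no change from the line's reputation as an astrocyte driver would overlook the presence of Aldh1l1 in tongue Schwann cells and the driver's ability to deplete a floxed protein in those nerves. Only the Cre-negative littermates will count as unrecombined controls. Support for the prediction is limited to immunostaining of one protein, so neither its magnitude nor its extension to healthy tongue is assumed.

1. Driver activity will be assessed in tumor-bearing tongue. Sections will be co-stained for Aldh1l1 and S100. If reporter carriers are available, we will score the percentage of SOX10-positive nerve cells that are labeled, since endogenous expression and transgene activity can differ.

2. NCAM will be assigned to glial, axonal and other compartments in controls. For planning, residual nerve signal will be approximated as 1 − f × r × (1 − 2^(−t/h)), where f is the Schwann cell contribution, r is the proportion of Schwann cells with both alleles deleted, t is time since deletion and h is protein half-life. Axonal NCAM should persist, so partial loss will be considered compatible with successful targeting.

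3. A blinded analyst will delineate nerves using neurofilament. Selecting them by NCAM would discard the most depleted bundles. The primary outcome will be background-subtracted NCAM intensity in the S100-positive area, averaged to one value per mouse. Genotypes will be compared by Welch's t-test, with a confidence interval for the difference.

4. An unchanged outcome will trigger confirmation of induction in brain and PCR for the recombined allele in dissected nerve. Staining alone will not be reported as evidence of sparing.

5. Any tumor or behavioral phenotype will be described as potentially originating in Schwann cells, ganglionic glia, astrocytes or other expressing tissues, including liver. Attribution will await a second driver or a local manipulation.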